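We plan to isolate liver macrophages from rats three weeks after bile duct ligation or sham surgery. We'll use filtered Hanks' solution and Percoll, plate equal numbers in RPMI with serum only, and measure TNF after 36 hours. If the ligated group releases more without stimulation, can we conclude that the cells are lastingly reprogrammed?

Your treatment could change what else comes out of the organ. Injury that weakens the gut barrier can admit bacteria to internal tissues, beyond the reach of aseptic handling. If that happens here, only the sham wells would really be unstimulated, and you would read a fresh response to bacteria as reprogramming.

In mice on the fibrogenic diet CDAHFD, liver preparations can be consistently contaminated while chow ones remain clean, probably by this route. They need antibiotics in all buffers from digestion onward. For your rats this is a suspicion, so check first.

Culture one preparation per group beside a buffer-only well, inspect daily, and run 16S qPCR on both livers. If bacteria track with ligation, try the mouse doses in both groups: penicillin 200 U/mL, streptomycin 200 µg/mL and gentamicin 70 µg/mL. Continue antibiotics in culture, and measure residual endotoxin before interpreting TNF.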